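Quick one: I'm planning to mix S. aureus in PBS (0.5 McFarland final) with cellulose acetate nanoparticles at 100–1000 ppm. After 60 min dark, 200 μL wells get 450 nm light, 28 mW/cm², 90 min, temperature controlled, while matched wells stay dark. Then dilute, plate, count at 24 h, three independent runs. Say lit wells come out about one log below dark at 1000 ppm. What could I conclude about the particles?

The natural reading is that the particles are photosensitisers, killing about 90% of the cells when lit. But your lit and dark wells both contain particles, so that comparison measures everything the light does, including what it does directly to the bacteria.

That could be substantial here. At 28 mW/cm² for 90 min, you deliver about 150 J/cm². S. aureus contains porphyrins and flavins that generate reactive oxygen species under blue light. Although 450 nm is considerably less lethal than 405 nm, this dose on cells sitting in PBS could plausibly account for part or all of a one-log drop. Temperature control excludes heating but leaves that photochemistry intact, and three runs would simply reproduce it.

Your concentration series helps somewhat. If killing is near zero at 100 ppm and climbs towards 1000 ppm, that points to the particles. A flat response could mean either light alone or an effect that has already saturated.

Add particle-free wells, both lit and dark, to each run, with the same inoculum, vehicle and timing. Then subtract the light-induced log reduction without particles from the reduction with them. Any reproducible excess is the particles' light-dependent contribution, and comparing the two dark groups gives their dark toxicity.

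As planned, the one-log result shows that illumination lowers viable counts with particles present, but it doesn't establish that the particles are responsible.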